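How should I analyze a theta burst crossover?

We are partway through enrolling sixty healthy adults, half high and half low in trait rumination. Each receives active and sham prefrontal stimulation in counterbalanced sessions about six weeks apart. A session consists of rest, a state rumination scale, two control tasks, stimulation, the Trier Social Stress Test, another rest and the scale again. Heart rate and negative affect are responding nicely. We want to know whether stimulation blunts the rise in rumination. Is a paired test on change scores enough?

Your participants face the same stressor twice, and your only baseline comes well before it. A paired test could therefore mix a visit with a measurable response and a visit without one, which counterbalancing cannot repair.

At the repeat session, expect only a few percent to rise reliably above that baseline, even with heart rate and affect responding. Around a third of high ruminators may end reliably below it. However, scores can fall before the stressor starts, so this need not mean reversal.

1. Add a rumination rating immediately before the stress test now. Retain the early rating and match the two rests, because the new rating does not follow rest.

2. Prespecify active versus sham at visit one, between groups, and redo the power calculation. In crossover simulations, let second-visit increases range from none to a little over a tenth, and include flat and negative mean changes. Next time, use parallel groups with one exposure.

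3. Check induction against both baselines in every visit and trait group. Each person's reliable change index is (post − pre) / (SD × √(2 × (1 − r))), with SD the baseline standard deviation and r the scale's reliability. Use the same denominator across visits. Report increases (above 1.96), decreases (below −1.96) and unchanged cases separately. Noise puts roughly 2.5% in either tail.

4. Compare the visits' baselines. A higher start on return suggests that anticipation contributes to decreases.

5. Graph raw scores by visit and model treatment order. Active-minus-sham differences with opposite signs in the two orders suggest a visit effect.

If second-visit increases stay near chance and the mean fails to rise from either baseline, that session tells you little about prevention.

These expectations come from one laboratory's mostly young, female volunteers, and the pre-stressor dip is unconfirmed for second visits alone. Your added rating will let you check it.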